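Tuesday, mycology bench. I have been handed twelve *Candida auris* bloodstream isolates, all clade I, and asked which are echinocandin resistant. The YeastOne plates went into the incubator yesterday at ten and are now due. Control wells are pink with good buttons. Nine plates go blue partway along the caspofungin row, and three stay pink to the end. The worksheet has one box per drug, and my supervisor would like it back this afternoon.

I can't call those three resistant yet. Pink means metabolism, and suppressed wild-type cells can produce it just as mutants do. I need the mirror and the well bottoms: my caspofungin MIC is the first well where growth falls to roughly half the control's, disregarding the dye. Only if that never happens is it off scale. I'll note this off-label endpoint on the worksheet.

Anidulafungin and micafungin stay on color, since judging their growth could hide resistance. If either exceeds 0.25 mg/L, I'll suspect an *FKS1* mutation and request sequencing.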